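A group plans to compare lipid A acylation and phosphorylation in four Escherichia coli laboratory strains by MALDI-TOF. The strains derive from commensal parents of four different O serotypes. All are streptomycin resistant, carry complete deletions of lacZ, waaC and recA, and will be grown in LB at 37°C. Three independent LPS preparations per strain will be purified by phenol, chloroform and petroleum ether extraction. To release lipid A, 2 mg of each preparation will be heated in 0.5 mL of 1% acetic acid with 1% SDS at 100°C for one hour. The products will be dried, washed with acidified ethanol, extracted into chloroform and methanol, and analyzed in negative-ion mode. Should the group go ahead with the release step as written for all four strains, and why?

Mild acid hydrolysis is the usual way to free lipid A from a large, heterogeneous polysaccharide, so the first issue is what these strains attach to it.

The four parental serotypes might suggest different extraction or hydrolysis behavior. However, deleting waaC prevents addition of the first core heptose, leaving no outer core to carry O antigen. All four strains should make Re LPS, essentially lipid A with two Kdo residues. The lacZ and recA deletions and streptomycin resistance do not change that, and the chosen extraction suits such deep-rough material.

Is anything left that could make one strain release its lipid A less readily than another? The bond to be broken joins Kdo to lipid A, and it is the same very acid-labile linkage in all four. The sugars that distinguished the parents lay beyond the missing heptose, so they cannot affect it. Re LPS does aggregate in water, but the SDS disperses it, and the acidified ethanol wash then removes detergent that would suppress ionization.

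Would the treatment spoil the comparison? Acyl chains and phosphates are considerably more stable than the Kdo linkage, which is why mild acid is the routine choice. Some 1-phosphate may be lost, but the same substrate under the same conditions should suffer similar losses. A monophosphorylated peak shared by all four strains should therefore not be assumed to be biological.

The group should go ahead with the release step as written for all four strains, because they present essentially the same readily cleaved molecule. My one precaution is to heat one preparation of each strain in every batch, so that handling cannot masquerade as a strain difference. I am confident of comparable release and expect mainly hexa-acylated lipid A throughout.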